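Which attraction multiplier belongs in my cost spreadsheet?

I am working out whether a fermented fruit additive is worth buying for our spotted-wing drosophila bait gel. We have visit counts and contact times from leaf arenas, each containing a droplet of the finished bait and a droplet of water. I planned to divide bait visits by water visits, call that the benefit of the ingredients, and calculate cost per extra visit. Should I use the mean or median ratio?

Best answer: Neither supports that purchase yet. Plain agar can collect several times water's visits and much more contact, sometimes rivalling bait, so you could be paying for what any gel provides.

Run new arenas pairing the bait, with and without additive, directly against equal-sized plain agar droplets that last throughout. Also pair the two baits, and run agar against water to measure the blank's contribution, since evidence across strains is thin.

Use the direct ratios and their confidence intervals. Don't rescale your old ratios, because visits depend on the neighbouring droplet. Field value still needs testing.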